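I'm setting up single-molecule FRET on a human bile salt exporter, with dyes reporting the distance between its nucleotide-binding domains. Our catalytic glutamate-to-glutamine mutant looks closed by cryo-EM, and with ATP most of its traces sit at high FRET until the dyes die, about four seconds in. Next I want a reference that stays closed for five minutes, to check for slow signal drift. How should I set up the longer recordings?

A population can be mostly closed while every member keeps reopening, and neither cryo-EM nor four-second traces will reveal that slow exchange. Your mutation gives TmrAB closures lasting tens of minutes, yet bovine MRP1 keeps its usual half minute. Vanadate is also uncertain, since some transporters remain mainly open with it.

Compare both candidates with plain wild type. Put 5 mM Mg-ATP and saturating substrate in three chambers, holding mutant, wild type, and wild type plus 1 mM orthovanadate. Wait until fresh fields show a steady high-FRET fraction, record it, and image without washing.

Try 300 ms frames at low power, then cut exposure further until the dyes last five minutes, remembering that brief openings may go unseen. Report never-closing molecules separately from the kinetics. Take k_bleach from permanent signal loss alone, and correct the mean dwell with 1/τ_closed = 1/τ_observed − k_bleach.

Your reference must clearly outlast plain wild type, and needs about 430 seconds for even half its closures to span five minutes. If neither manages that, assess drift within closed stretches.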